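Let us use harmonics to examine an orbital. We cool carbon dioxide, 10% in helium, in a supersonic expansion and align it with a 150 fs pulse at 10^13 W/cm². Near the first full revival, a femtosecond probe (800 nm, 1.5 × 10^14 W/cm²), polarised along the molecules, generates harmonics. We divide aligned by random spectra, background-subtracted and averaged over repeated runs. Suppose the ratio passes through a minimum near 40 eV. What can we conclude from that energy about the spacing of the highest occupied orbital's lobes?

We are tempted to treat the orbital's opposite-signed lobes as two emitters, which cancel when their spacing along the polarisation equals one electron wavelength. Subtracting the 13.8 eV ionisation energy leaves about 26 eV and a wavelength of roughly 2.4 Å, attractively close to the oxygen separation of 2.3 Å.

However, this requires the minimum to come from that orbital alone. Along the molecular axis, its nodal plane suppresses ionisation, whereas a deeper σ orbital, bound about 4.3 eV more strongly, is favourably oriented. Both ionic states can therefore contribute comparable emission, especially near the cutoff, which we estimate at 42–46 eV. Their relative phase advances by a cycle roughly every femtosecond, and electrons emitting near 40 eV travel for roughly 1.2–1.5 fs. That is close to one and a half cycles, so the channels could cancel just where we see our minimum. Dividing by the random spectrum does not remove this interference, because alignment changes the channels' weights.

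We should therefore repeat the measurement at several intensities and a longer wavelength, changing the travel time associated with each photon energy. A structural minimum should stay nearly fixed, while one arising between channels should move.

From the 40 eV minimum alone, we cannot deduce the lobe spacing, and its agreement with the molecule's dimensions may be coincidental.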